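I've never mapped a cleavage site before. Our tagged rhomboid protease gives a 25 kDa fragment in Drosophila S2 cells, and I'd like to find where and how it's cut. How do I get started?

I'd start by comparing wild type with a catalytic serine-to-alanine mutant, and using the fragment's size to estimate the site. Include untransfected cells, and lyse one set directly in SDS sample buffer to check that the cut happens before lysis. Heat at 37 °C for 15 to 30 minutes, because boiling can aggregate rhomboids.

If the fragment disappears in the mutant, self-cleavage is likely, and you can test whether it occurs between molecules by adding back untagged wild type. If it persists, suspect another protease, possibly an endogenous rhomboid, since the mutant keeps its cleavage sites. A partial drop in the fragment's share of the total signal suggests both routes. Try a few hours with 10 µM MG132, 100 nM bafilomycin or 10 µM batimastat to test the proteasome, lysosomes and metalloproteases, then follow up with RNAi.

For the position, subtract the tag's mass and count about nine residues per kDa from the tagged end, then mark that region on the predicted topology. Membrane proteins often run anomalously, so run two or three truncations ending near your estimate as size standards. A different tag on each end is especially useful, since two pieces adding up to the whole support a single cut. With only a C-terminal tag, bear in mind that an internal translation start can mimic cleavage.

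To get the exact bond, solubilise a scaled-up culture, perhaps 50 to 100 mL, in 1% DDM with protease inhibitors and purify through the tag, aiming for a Coomassie-visible band. If the fragment is the C-terminal piece, blot it onto PVDF and request five to ten cycles of Edman sequencing. If it is the N-terminal piece, or scarce, use mass spectrometry to look for peptide ends the digesting enzyme couldn't have made. Ask the facility about chymotrypsin, since trypsin covers membrane segments poorly.

Finally, confirm the site by changing the flanking residues to bulky ones or proline, checking that the protein still localises normally. Proteases often shift to a neighbouring bond, so try a short deletion if point mutations fail.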